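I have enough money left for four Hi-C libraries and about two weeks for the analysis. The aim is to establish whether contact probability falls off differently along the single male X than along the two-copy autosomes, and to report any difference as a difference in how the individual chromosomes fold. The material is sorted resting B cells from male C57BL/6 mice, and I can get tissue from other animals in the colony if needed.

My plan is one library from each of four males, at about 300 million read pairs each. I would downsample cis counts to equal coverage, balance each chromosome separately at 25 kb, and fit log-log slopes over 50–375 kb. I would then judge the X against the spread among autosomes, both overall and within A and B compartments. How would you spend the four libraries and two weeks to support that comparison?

An autosomal cis map in an inbred mouse includes contacts between the two homologs, whereas the male X map cannot. In principle, that could flatten the autosomal curves without any difference in folding. At 50 to 375 kb, though, contacts along one molecule vastly outnumber those between chromosomes, and mouse B cell homologs generally occupy separate territories. I would expect their contribution to be well under a percent, too little to move the slope appreciably. Random ligation should be similarly minor at these distances in a decent library. Phased hybrids would therefore buy you very little.

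Sister chromatids and the X's replication timing could matter in dividing cells, but sorting resting cells removes that concern. The X will have about half the read depth, which your downsampling and separate balancing address. With 300 million pairs per animal, and thousands of bin pairs contributing at each distance, counting noise should be small even after splitting by compartment.

The X is also relatively poor in genes and rich in repeats. A larger share of inactive chromatin could shift its overall slope, and your comparison within A and B will show whether that explains it. Repeats cost you mappable bins, but ordinary filtering and balancing should handle most of that. If different loop spacing or domain sizes change the curve, that is a real difference in folding, which is what you intend to report. It would not show that being single causes the difference, but your stated claim does not require that.

Females might look like a useful two-copy comparison, but their maps would average an active X with a very differently folded inactive one. You would lose replication and gain a harder interpretation.

I would go ahead as planned, with one library from each of four males, and I am confident the design suits the question. Spend the first week on mapping, balancing and compartment calls, and the second on the slopes, judging the X against the autosomal spread within each mouse.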